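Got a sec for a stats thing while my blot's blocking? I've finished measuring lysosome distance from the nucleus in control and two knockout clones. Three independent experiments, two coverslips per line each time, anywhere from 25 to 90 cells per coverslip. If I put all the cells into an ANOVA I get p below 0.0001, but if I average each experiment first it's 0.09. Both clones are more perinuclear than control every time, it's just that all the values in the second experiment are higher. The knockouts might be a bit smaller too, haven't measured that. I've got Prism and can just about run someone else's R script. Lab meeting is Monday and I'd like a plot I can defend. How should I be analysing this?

Use the experiment means in a repeated measures ANOVA, matched by experiment. Pooling cells inflates your n, while an unmatched test treats the high second experiment as noise.

Average each coverslip, then each pair. In a Prism Column table, enter experiments as three rows and lines as three columns. Choose repeated measures one-way ANOVA, assume sphericity, and use Dunnett's comparisons against control.

For Monday, make a SuperPlot with cells in grey and experiment means in colour, joined across lines. Report each clone's difference and confidence interval, whatever the p value.

Do measure cell area, because smaller cells can look more perinuclear. If it differs, express distance as a fraction of the distance from nucleus to cell edge and rerun the analysis.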